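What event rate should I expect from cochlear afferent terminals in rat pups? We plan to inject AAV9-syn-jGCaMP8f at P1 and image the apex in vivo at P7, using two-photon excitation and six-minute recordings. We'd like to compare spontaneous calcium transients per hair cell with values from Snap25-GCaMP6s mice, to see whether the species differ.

Best answer: Your two counts would come from tiny targets labelled by different routes. Whichever route supplies less fluorescence will tend to lose more events in the noise, even if the underlying activity is identical. Here that is likely to be the injection, so rats could falsely appear the quieter species.

Within mice, transgenic GCaMP6 gives one or two transients per hair cell per minute, and neonatal viral jGCaMP8f about a tenth of that, probably because too little is expressed. I'd suspect low counts in rats too, but can't give you a number.

Don't rely on the newer sensor to compensate. Use a transgenic rat with well-labelled afferents for the baseline, if you can get one. Failing that, add identically injected mice, plot rate against terminal brightness in both species, and report lower bounds, leaving any claim about normal rat rates until you have a transgenic reference.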